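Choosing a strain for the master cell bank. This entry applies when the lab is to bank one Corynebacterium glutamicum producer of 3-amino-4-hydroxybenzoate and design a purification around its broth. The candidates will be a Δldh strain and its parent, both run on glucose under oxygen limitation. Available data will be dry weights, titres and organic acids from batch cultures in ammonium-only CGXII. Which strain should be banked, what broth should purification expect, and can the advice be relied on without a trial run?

1. Retain Δldh even if it grows poorly. In urea-free CGXII, it makes less biomass but more product than its parent.
2. Add urea, which improves its growth. Compare doses, because no best dose is established.
3. Grow both strains with and without urea, in replicate, measuring biomass and titre. Match stirring, airflow and volume so that oxygen supply is comparable.
4. If urea helps growth without costing titre, use it for both in fed-batch. If it does nothing, look for another limit and keep any good producer.
5. Measure acids again in fed-batch. The mutant's low acid output in urea-free batch is misleading for purification. With urea in fed-batch, expect temporarily about twice the parent's succinate, and about 1.5 times its acetate.

You can adopt the matched comparison and the rule against rejecting on growth alone without a trial. Dose and urea's effect on titre need one. So does a new background or larger scale, since the evidence covers one strain in a lysine-producing background.

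Bank the strain with better fed-batch titre and yield in the same medium, and design purification around that broth.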